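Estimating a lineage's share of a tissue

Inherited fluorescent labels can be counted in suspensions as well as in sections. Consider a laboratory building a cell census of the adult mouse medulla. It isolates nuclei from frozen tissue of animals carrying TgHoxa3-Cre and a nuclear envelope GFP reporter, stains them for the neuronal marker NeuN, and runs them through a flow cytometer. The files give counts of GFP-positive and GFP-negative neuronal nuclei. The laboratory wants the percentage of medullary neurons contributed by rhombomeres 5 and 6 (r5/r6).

Such a percentage describes the driver's actual territory, whatever its nominal one. TgHoxa3-Cre stops partway through r6, so descendants of caudal r6 fall in the negative gate and the contribution is underestimated. Counting more nuclei cannot recover them.

The total should instead come from MafB-Cre, which spans r5 and all of r6. Breed it, TgHoxa3-Cre and Egr2-Cre separately to the same reporter, and dissect identical regions. For each mouse, calculate 100 times the number of nuclei positive for both GFP and NeuN, divided by all NeuN-positive nuclei. The MafB-Cre value minus the TgHoxa3-Cre value approximates the caudal r6 share. Egr2-Cre helps distinguish r5 from rostral r6, although its count includes any r3 descendants present.

This subtraction is indirect, and the domain limits rest on little published work. Verify them in E11.5 sections, measuring caudally from the Egr2-Cre r5 stripe. The NeuN gate removes microglia, which express MafB, but late Cre expression in neurons needs its own check. Without MafB-Cre, report the figure as the contribution of r5 and rostral r6, leaving caudal r6 unmeasured.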